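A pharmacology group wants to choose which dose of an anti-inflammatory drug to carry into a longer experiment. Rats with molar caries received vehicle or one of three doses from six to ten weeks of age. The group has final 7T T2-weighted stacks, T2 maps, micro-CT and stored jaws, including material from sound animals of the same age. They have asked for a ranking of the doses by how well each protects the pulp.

The ranking must follow from how each tissue state appears.

Healthy horns are already bright, and sparse inflammation changes them little. Counting bright horns therefore gives nearly 100% at any dose.

As inflammation advances, more coronal voxels become bright, but the maximum does not detectably rise. The information thus lies in extent. Normalize to deep masseter, after confirming its stability on T2 maps, and calculate across slices:

Spread = coronal pulp voxels above threshold / all coronal pulp voxels.

Set the threshold and normal range from sound controls.

At an exposure, severely inflamed tissue darkens, possibly through loss of free water. Rewarding low signal could therefore select the worst dose. Dark zones need their own measure:

Ratio = local pulp maximum beneath the lesion / same-slice deep masseter maximum.

Maxima resist dentin contamination, and a local region excludes bright neighbors.

Within each micro-CT depth category, favor doses with less spread and fewer dark zones. Spread is unvalidated, so test it on held-out sound teeth and confirm the ranking histologically, especially where brightness stays within horns.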